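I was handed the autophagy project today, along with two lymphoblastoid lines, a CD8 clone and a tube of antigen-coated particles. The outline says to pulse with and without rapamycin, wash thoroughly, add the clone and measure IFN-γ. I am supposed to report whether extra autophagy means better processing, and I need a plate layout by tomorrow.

My instinct says more autophagy, more signal, but I should prepare for less. Rapamycin can dampen even responses to ready-trimmed peptide. Thorough washing won't guarantee otherwise, and neither will healthy-looking viability, uptake or MHC-I. The evidence is slim, so I'll try both lines first.

I need peptide wells beside every particle condition, giving similar responses below saturation. For each run, I'll divide the particle drug/vehicle ratio by the peptide one, then test the logs against zero. I can only call a gap processing if labelled-particle uptake doesn't account for it.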